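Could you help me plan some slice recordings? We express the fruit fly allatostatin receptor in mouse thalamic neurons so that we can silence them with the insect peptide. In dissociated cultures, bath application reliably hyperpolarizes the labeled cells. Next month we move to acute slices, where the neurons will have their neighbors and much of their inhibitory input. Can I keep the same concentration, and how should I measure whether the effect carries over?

Yes, keep the concentration and run an ordinary before-and-after comparison.

A move into tissue needs extra work when nearby cells make the substance you are applying. Their steady release can saturate the response, so that a dose that works in culture adds almost nothing. This can happen with nitric oxide, and the test is to suppress its synthesis and try the dose again. Your ligand, however, is an insect peptide that mice do not make. The slice has no supply of it to suppress, so you can proceed as follows.

1. Prepare slices from expressing animals, and identify the cells by their label. Include slices without the receptor to check for unrelated effects of the peptide.

2. Match the temperature, pipette solution, and external potassium to your culture recordings. The receptor silences cells by opening potassium channels, so compare cells at similar starting potentials.

3. Record a stable baseline, apply vehicle, and then apply your usual concentration. Allow for the time that solution takes to reach the chamber.

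4. Measure the potential between spikes at the same fixed times in both preparations, such as 30 seconds and 3 minutes after arrival. Keep recording if the slice response is still developing. Use current steps to confirm that the cells become harder to fire.

5. Wash out the peptide and check for recovery.

6. Calculate each response as the potential after application minus the potential before. Compare slices with cultures directly, and report the difference with a confidence interval that accounts for cells sharing an animal.

If the slice response is small, check receptor expression and peptide access first, for example by comparing superficial cells with deeper ones. Then consider synaptic input and changes caused by culturing. If the responses are similar, you can report that the effect carries over.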